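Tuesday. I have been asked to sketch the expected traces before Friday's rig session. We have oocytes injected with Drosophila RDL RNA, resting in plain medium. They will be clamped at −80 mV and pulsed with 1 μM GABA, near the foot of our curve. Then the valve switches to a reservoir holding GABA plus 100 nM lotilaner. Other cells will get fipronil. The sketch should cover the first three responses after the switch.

What stands out is that these receptors first meet lotilaner at the same moment as low GABA. That is when this antagonist can enhance current, so slow binding alone would give me the wrong drawing. I should put peak one near 130%, sagging to just above control by 30 seconds, and peaks two and three near 70%. Fipronil gets a reduced first peak and deeper block afterward. I cannot borrow the preincubation IC50, which misses the rise and exaggerates early inhibition.

To check the sketch, I need a new oocyte for each run and five steady 30-second controls, one per minute, with that rhythm continuing after the switch. I will express each peak and final current as a percentage of its counterpart in control five. I must not pool pulses, or the rise and fall will cancel. I will also request chirally pure inactive enantiomer, which should stay within about 10% of baseline.

The evidence is slim, so I will label the heights approximate. Movement between binding sites might explain the reversal, but that is untested.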